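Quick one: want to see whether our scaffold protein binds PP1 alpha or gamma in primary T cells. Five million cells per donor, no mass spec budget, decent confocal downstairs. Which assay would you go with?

I'd use a proximity ligation assay. Five million primary T cells is thin for endogenous co-IP, but plenty for PLA at about 100,000 per spot.

Settle cells on poly-L-lysine, fix in 4% paraformaldehyde for 15 minutes, and permeabilize with 0.1% Triton. Pair your scaffold antibody with an isoform-specific PP1 alpha or gamma antibody from another species, checking each by immunofluorescence first. Include single-antibody controls and ideally a scaffold knockdown, then count dots per cell in z-stacks from at least three donors.

PLA shows proximity within about 40 nm rather than direct binding, and antibody differences mean that more dots won't prove an isoform preference. To establish that, or if the antibodies stain poorly, expand the cells with CD3/CD28 and IL-2, immunoprecipitate the scaffold, and compare each isoform's recovery against input.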